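Checking the voltage at which a current changes direction is meant to confirm which ion carries it. In small, fragile immune cells from tumours, however, leak drags that voltage toward zero, so the check would probably disqualify many real proton currents. A standard that works for ordinary specimens can fail systematically for a minority.

Keep this in mind when setting up participant screening.

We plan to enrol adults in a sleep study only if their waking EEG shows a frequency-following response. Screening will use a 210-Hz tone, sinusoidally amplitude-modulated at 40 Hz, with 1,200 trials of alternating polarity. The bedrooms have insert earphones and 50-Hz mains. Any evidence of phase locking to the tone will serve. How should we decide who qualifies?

An entry test based on how most people respond will turn away suitable people who respond differently. Demanding a 210-Hz carrier peak would be our version of demanding the expected reversal voltage. Some healthy adults have a detectable response only at a sideband, possibly reflecting individual encoding, and we would lose them needlessly. Accept either the carrier or an uncontaminated sideband.

1. List 170, 210 and 250 Hz, then strike out 250 Hz as a mains harmonic.
2. Subtract the polarity averages and transform an unpadded 300-ms window.
3. Divide each remaining target's power by the mean of 20 nearby noise bins.
4. Enrol anyone with either ratio above 4.05. Otherwise, review noise and trial count before entering "not detected".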